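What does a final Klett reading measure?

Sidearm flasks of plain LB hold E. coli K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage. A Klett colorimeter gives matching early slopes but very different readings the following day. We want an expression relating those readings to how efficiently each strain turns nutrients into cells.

Equating final turbidity with efficiency counts lysed cells as never made. Approximately, final = peak × (1 − loss), so loss = 1 − final/peak, which requires the whole curve. This lysogen can crash in early stationary phase to 10-30% of parental final turbidity, apparently through spontaneous induction.

Induction multiplies phage DNA. Because PCR doubles templates each cycle, phage copies per chromosome scale as R = 2^[Ct(chromosome) − Ct(phage)]. In each medium, calculate R(final whole culture)/R(exponential starter). A large quotient with falling turbidity supports induction.

Evidence is limited, so pilot your flasks and phage. Uninduced 933W lysogens can release no detectable phage.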